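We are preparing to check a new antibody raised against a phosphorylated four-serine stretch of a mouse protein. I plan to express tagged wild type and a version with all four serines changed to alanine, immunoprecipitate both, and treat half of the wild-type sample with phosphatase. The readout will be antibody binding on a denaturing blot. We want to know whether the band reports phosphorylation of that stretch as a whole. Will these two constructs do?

Your readout is antibody binding to denatured protein, and that makes the full alanine mutant the right negative control.

Complete replacement causes trouble when normal function in cells is used to argue that phosphorylation is unnecessary. In yeast Ltv1, it conceals defects that partial replacement reveals. Your conclusion does not depend on the mutant functioning. Whether it binds partners more loosely or gets by on phosphates elsewhere, its four alanines cannot carry phosphate, which is all this control requires.

1. Express the two constructs in parallel, under conditions in which the wild-type protein is phosphorylated.
2. Lyse the cells in cold buffer containing protease and phosphatase inhibitors, and immunoprecipitate through the tag.
3. Wash the beads into phosphatase buffer without inhibitors, and divide the wild-type sample in two.
4. Add lambda phosphatase to one half. Incubate the other half and the mutant in the same buffer without enzyme.
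5. Heat all three samples in SDS sample buffer, run comparable amounts of the tagged protein on a gel, and transfer them to a membrane.
6. Block with BSA and probe with the new antibody. Detect the tag in a second channel or on a duplicate blot.
7. Using unsaturated images, subtract the background and divide each new-antibody signal by its tag signal.

A specific antibody gives a clear band with untreated wild type and little or none in the other two lanes, while the tag appears in all three. Loss after phosphatase shows that binding depends on phosphate, and loss in the mutant ties that binding to your stretch.

Go ahead with the two constructs, and accept that pattern as showing that the antibody reports phosphorylation of the stretch on your blots.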